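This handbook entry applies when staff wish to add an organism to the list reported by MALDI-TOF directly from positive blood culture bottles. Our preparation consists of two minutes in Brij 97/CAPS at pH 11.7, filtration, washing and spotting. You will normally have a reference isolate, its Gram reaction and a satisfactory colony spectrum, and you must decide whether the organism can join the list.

Direct spectra come from whatever the filter retains. This buffer reportedly lyses thick-walled Cutibacterium acnes and often Neisseria meningitidis, which are then washed away.

1. Test every proposed species in seeded bottles containing blood, alongside Escherichia coli, because wall type is unreliable and laboratories report mixed results.
2. After repeated failure, filter equal buffer-treated and saline-treated blood-free suspensions. Compare spectra and microscopic counts to isolate the buffer's effect.
3. If only the buffer portion fails, use colonies from untreated broth or validate gentler chemistry, because extraction cannot restore lost cells.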